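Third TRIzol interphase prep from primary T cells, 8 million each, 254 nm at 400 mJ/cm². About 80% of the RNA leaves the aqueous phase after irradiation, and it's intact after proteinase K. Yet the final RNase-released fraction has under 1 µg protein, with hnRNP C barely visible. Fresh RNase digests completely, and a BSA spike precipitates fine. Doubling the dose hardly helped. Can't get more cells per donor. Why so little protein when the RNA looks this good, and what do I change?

Most likely UV is linking too little protein to an already small amount of RNA. It captures only a small fraction of bound proteins, but one crosslink can drag a whole RNA into the interphase, so an 80% shift says little about protein mass. Resting T cells also hold only around 1 pg of RNA each, so you start with perhaps 4 to 8 µg, mostly rRNA.

I'd replace UV with 0.1% formaldehyde in PBS for 10 minutes at room temperature, then quench with 125 mM glycine for 5 minutes. This can recover much more protein, though yield and purity are uncertain in T cells. Compare it with UV, uncrosslinked and no-RNase samples, looking for RNase-dependent hnRNP C without histone H3 or actin. Formaldehyde can also capture indirect partners, so use UV at 400 mJ/cm² to confirm key hits, or throughout if direct contact is your question.

Either way, adapt the prep to low input:

1. Reduce handling losses. Use low-bind tubes and compare two phase separations with the usual three, leaving a little liquid behind rather than disturbing the faint interphase. Keep an uncrosslinked control, because fewer rounds leave more free protein.
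2. Check solubilization. Your BSA spike doesn't test whether the interphase pellet dissolves. Avoid overdrying it, and heat it at 95 °C for 20 minutes in about 50 µL of 100 mM TEAB with 1 mM MgCl₂ and 1% SDS before cooling for RNase digestion. Collect the organic phase from the final separation, since released protein moves there.
3. Use a more sensitive readout. For proteomics, use SP3 cleanup, digest in 10 to 20 µL and run label-free DIA, for which 100 to 200 ng of peptide is often enough on a modern instrument. Skip the protein assay. For a western, load the whole sample in one narrow lane.

To check for loss, use one prep to blot hnRNP C in the released fraction, the leftover interphase and any insoluble pellet, beside a 0.1 to 2% input series. Recovery of around a percent is plausible for UV crosslinking, whereas substantial signal left behind points to poor release. You can practice on about half a million HeLa cells to spare donor material.

If that still falls short, try TMT with a pooled carrier channel, or pool donors. Two or three days of CD3/CD28 activation raises RNA content severalfold, but only use it if activated cells suit your question.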